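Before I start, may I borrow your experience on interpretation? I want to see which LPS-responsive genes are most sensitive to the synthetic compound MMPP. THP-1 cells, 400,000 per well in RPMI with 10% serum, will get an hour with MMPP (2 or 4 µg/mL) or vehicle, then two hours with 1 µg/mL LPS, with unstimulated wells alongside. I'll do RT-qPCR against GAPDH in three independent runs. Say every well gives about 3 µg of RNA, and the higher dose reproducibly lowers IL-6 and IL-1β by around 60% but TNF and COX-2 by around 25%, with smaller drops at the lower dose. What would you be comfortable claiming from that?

The comparison assumes that MMPP and vehicle wells differ in their response to LPS while containing similarly healthy cells. Toxicity could break that assumption, but it would need to be substantial to explain a 60% fall. Exposure lasts only three hours, RNA recovery is unchanged, and normalising to GAPDH largely cancels differences in cell number. RNA yield is not a sensitive viability assay, but together with the relative sparing of the short-lived TNF and COX-2 transcripts, it makes cell death or general transcriptional collapse an unlikely explanation.

A shift in GAPDH itself would not cancel between treatments. About 0.4 cycles could produce an apparent 25% drop, which can be checked in the raw Ct values at equal RNA input. However, it would scale all four targets equally, so it cannot explain why two retain 40% of their expression and two retain 75%.

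The genes also differ in their kinetics. TNF rises early and may be near its peak at two hours, while IL-6 is usually still climbing, so a delayed response could lower IL-6 more at that moment. This leaves the measured difference real, but ties the ranking to the time sampled.

It is reasonable to claim that MMPP pretreatment dose-dependently reduces these transcripts in LPS-stimulated THP-1 cells, and that IL-6 and IL-1β are more sensitive than TNF and COX-2 after two hours of 1 µg/mL LPS, falling by about 60% versus 25% at 4 µg/mL. That is a gap of roughly 0.9 cycles, which reproducible qPCR can resolve. Report the genes as two tiers, with the unstimulated wells showing the extent of induction. The claim concerns mRNA under these conditions, while secreted protein and the molecular target remain separate questions.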